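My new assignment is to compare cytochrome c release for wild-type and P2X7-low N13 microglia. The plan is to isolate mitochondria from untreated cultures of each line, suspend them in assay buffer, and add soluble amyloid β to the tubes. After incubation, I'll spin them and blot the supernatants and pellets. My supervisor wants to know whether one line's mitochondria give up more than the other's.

These two lines make me pause. When intact cells spend 24 hours in soluble amyloid β, the wild type loses roughly a third more mitochondrial cytochrome c but has slightly less in its cytosol, so the lines have to be compared by mitochondrial loss. The protein probably leaves in shed microvesicles, though it may escape from injured cells as leakage and debris.

Both routes need a cell to escape from, with culture medium that gets poured away. I'm treating mitochondria that have already been isolated. Everything they release stays in the tube, and I'm collecting both parts of its contents. Ordinary supernatant versus pellet is adequate here.

1. I'll prepare mitochondria from both lines side by side, keeping them cold and handling them gently so that the outer membranes stay intact.
2. I'll put equal amounts of mitochondrial protein into equal volumes of buffer, with replicate amyloid β and vehicle tubes for each line. The vehicle tubes will show how much comes out through handling alone.
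3. All tubes will be incubated for the same time at the same temperature.
4. I'll pellet the mitochondria in the cold, lift off each supernatant without disturbing the pellet, and resuspend the pellet to the same volume.
5. I'll blot equal volumes of both for cytochrome c within the linear range, and probe for VDAC to confirm that mitochondria haven't carried over into the supernatant.
6. I'll calculate percentage release as 100 × supernatant/(supernatant + pellet), then subtract the matching vehicle value.

The answer will describe how the isolated organelles respond, and I'll word it that way. I have no need to collect culture medium or look for vesicles. I'm going ahead with the standard assay and comparing the lines on the percentage released into the supernatant.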